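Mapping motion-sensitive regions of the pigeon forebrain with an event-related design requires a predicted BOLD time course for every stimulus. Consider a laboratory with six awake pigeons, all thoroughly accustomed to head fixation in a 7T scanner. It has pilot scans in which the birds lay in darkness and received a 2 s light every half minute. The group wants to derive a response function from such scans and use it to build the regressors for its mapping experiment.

The usual calibration averages passive trials, but habituated pigeons close their eyes and doze. The average probably weakens, by an unknown amount, and every later regressor inherits the uncertain fit. Rejecting sleepy trials may leave too few.

Collect the calibration with motivated birds instead. With ethical approval, withhold water overnight, restoring it afterward. During every light, offer about 0.2 ml at the beak tip for 1 s, requiring no response. With a rigid skull pedestal and the lower jaw free, drinking adds negligible head motion. Log jaw movements piezoelectrically, and check for sleep or satiety if they cease.

Acquire five runs of 30 trials. Locate the entopallium, a primary visual area, with the first. Detrend its signal from the others, and average the trials as percent change from the preceding 2 s. Fit a double-gamma function convolved with the stimulus boxcar, then convolve that function with the mapping events. Expect the measured peak near 5 s, roughly 2 s earlier than in humans.

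This calibration describes light plus water. Rewarded cues recruit widespread areas, so a purely visual estimate requires light-only and water-only probes with eye monitoring.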